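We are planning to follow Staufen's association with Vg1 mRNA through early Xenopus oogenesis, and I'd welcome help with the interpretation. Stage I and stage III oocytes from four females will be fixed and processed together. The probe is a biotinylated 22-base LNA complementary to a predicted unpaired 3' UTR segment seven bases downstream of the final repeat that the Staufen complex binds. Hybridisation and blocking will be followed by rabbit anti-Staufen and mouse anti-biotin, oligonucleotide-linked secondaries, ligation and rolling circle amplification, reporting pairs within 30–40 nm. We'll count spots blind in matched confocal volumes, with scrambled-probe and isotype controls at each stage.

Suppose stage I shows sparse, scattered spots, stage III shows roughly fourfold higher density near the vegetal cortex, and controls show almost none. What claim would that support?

Seven bases amounts to only a few nanometres, so it is worth asking whether the probe and the Staufen complex could get in each other's way. Displacement is unlikely because you crosslink the complex before the probe arrives. Bound protein could mask some target sites, but your sequence is outside the repeat and predicted to be unpaired, whereas Staufen prefers duplex RNA, and an LNA binds accessible sequence tightly. Masking would also remove signal. To create your result, it would have to be roughly four times more effective at stage I, and nothing here suggests that. The clear stage III signal would itself show that probe and protein can be detected together, while the scrambled and isotype controls make nonspecific pairing an unlikely source.

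The more relevant limit is what spot density measures. Vg1 mRNA is dispersed at stage I and concentrates vegetally by stage III, so local density reflects both the amount of RNA present and the fraction with Staufen nearby. Redistribution could plausibly supply a fourfold rise without any change in that fraction. This would still be a real local accumulation of complexes, but a claim about recruitment per transcript would need Vg1 FISH in equivalent volumes of sibling oocytes.

Your result would support the claim that Staufen lies within about 30–40 nm of Vg1 mRNA, and that these proximity events are sparse at stage I and roughly fourfold denser near the vegetal cortex at stage III. That is consistent with Staufen-containing Vg1 particles accumulating there as the RNA localises. I would word it as stage-dependent vegetal enrichment of the association, without claiming direct binding, fourfold higher occupancy or a requirement for Staufen in transport.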